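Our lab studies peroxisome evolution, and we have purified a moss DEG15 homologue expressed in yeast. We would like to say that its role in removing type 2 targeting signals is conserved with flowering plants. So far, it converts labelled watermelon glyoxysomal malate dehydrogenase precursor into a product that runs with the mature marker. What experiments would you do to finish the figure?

Mature-sized malate dehydrogenase arises in a tube when a protease reaches the precursor's exceptionally sensitive junction. Unrelated enzymes can make it, as can DEG15 in its general protease state. Your result therefore establishes proteolysis. A claim of conserved function needs processing of both thiolase and glyoxysomal citrate synthase precursors, so build the figure around those.

Prepare them by radiolabelled translation, keeping your present substrate as an activity check, and centrifuge at 50,000 × g for 20 minutes to remove aggregates. Use newly purified moss enzyme whose integrity you have checked by electrophoresis, because DEG15 can break down during cold storage.

Add 10 µL enzyme to 10 µL precursor and hold at 30°C for three hours and overnight. Set up each reaction with 2 mM calcium plus calmodulin, and again with 2.5 mM EDTA/EGTA. Include mature markers, a buffer blank and a catalytically dead enzyme. The dead enzyme addresses yeast contaminants, although it cannot establish specificity. In another tube, look for general proteolysis using 0.13% β-casein at 30°C, sampled immediately and at 4 and 24 hours.

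Make the claim only if both deciding substrates give clean mature-sized bands that the negative controls lack. Inhibition by chelators would reinforce it.

A negative result would leave conservation unresolved. Soluble DEG15 made in bacteria can lack specific activity even with calcium and calmodulin, and yeast may or may not do better. The evidence behind this assay is narrow, so try to validate it and set thresholds with plant-derived dimer.

If the purified protein fails, express the moss gene, with its peroxisomal targeting signal intact, in an Arabidopsis deg15 knockout beside a full-length Arabidopsis control. Immunoblot for restored maturation of thiolase and malate dehydrogenase, both of which depend on DEG15 in the plant. Verify that the moss protein accumulates before interpreting any lack of rescue.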